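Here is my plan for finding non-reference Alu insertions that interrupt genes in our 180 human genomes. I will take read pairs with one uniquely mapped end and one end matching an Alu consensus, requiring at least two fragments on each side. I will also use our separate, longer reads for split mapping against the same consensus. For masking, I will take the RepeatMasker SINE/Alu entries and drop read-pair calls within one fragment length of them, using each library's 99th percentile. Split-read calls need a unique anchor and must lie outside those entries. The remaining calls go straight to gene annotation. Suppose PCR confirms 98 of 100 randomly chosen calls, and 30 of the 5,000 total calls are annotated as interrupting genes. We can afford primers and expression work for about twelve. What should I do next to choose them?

The 98 confirmations tell you that the call set as a whole is good. They also allow about a hundred false calls among 5,000, and plausibly a few hundred. A random sample of 100 would contain, on average, fewer than one of your 30, so it has hardly tested them. Since introns cover so much of the genome, I take a count this small to mean insertions in exons. Selection removes real insertions there but does nothing to remove artefacts, so errors could be far more common in this group.

Is there a source of error that would reach exons? Reference Alus are the obvious source of misleading pairs, and your library-specific mask should handle nearly all of them. Random chimeric fragments are unlikely to give two supporting pairs on each side. Neither worries me much.

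The consensus, however, can match more than you have masked. Alu derives from 7SL RNA, and SVA elements contain Alu-like sequence, yet RepeatMasker lists both outside SINE/Alu. If your consensus includes its poly(A) tail, it can also attract unrelated A-rich reads. A polyadenylated gene retrocopy, for example, can yield a read that anchors uniquely in the parent gene's last exon and continues into a run of adenines. Your split-read rules could accept that as an insertion in a perfectly intact gene. I cannot tell how often this happens, but a dozen such errors would barely affect overall accuracy while making up 40% of your shortlist. Choosing by biological interest alone could then waste much of your budget.

I would therefore review the reads for all 30 before ordering primers. Assemble each junction, compare it with the reference and the full repeat annotation, and look for sequence from the body of a young Alu, ideally with both junctions and a target-site duplication. Choose up to twelve of the survivors by likely coding effect and expression in your available material, then confirm each by PCR in its carriers before starting the expression work.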